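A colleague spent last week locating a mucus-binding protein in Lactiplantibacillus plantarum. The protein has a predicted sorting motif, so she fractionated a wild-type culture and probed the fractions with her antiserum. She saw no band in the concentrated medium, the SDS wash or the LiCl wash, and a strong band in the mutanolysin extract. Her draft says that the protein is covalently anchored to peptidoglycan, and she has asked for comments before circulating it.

The draft claims more than the blot shows. Washes break only some non-covalent interactions, and mutanolysin frees tightly bound or trapped proteins along with anchored ones. Her whole pattern can occur in cells with no sortase. For now, she should write "tightly associated with the cell wall." She should then repeat the fractionation beside a sorting-motif mutant or a strain lacking all sortases, loading equal cell equivalents. A shift into the mutant's medium or washes supports motif-dependent or sortase-dependent anchoring. If nothing shifts, she needs chemical evidence of the linkage.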